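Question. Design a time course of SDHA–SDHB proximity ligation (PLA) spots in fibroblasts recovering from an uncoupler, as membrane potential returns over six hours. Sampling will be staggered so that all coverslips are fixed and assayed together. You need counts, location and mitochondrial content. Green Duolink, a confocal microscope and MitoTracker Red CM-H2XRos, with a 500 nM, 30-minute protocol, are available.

Model answer. Run-to-run variation, the usual hazard of time courses, is removed by assaying everything together.

A subtler difficulty arises when an auxiliary label accumulates differently as an experiment proceeds. If it affects the main readout, its changing influence becomes part of the curve.

Recovering mitochondria should take up progressively more MitoTracker. Staining every sample might therefore depress late counts most, hiding a rise or suggesting a decline.

This loading can reduce PLA spots, although the evidence is limited and neither the cause nor the dependence on uptake is known. Seed two sets per time point. Count spots per cell in whole-cell stacks from coverslips given no MitoTracker, with equally unstained negative controls. Load the parallel set for single-plane localization only, substituting an antibody counterstain such as TOMM20 at early time points when potential is too low for the dye to mark mitochondria. That set could ordinarily supply mitochondrial content too, but with potential changing, use immunofluorescence on extra coverslips. If content shifts, also report mean dye-free counts divided by mean content.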